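Dear student,

A yeast biologist would naturally assume that a pellet containing the standard stress granule markers contains the other granule proteins too. Yet a protein that forms clear foci under mild heat can be missing, probably because it detaches when the cells are broken. Crosslinking beforehand can keep it there.

Structural biologists can be similarly misled by native gels. A complex treated with the cross-linker DSSO may run as halves while remaining whole in solution, possibly because a weakened contact fails during the run. Both fields risk mistaking what survives a procedure for what existed before it.

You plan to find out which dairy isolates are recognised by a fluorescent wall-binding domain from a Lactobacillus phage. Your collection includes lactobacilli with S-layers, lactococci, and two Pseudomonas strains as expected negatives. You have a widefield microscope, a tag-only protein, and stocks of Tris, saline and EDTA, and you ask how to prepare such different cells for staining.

With such varied envelopes, it is tempting to open them all alike, but the most delicate attachments would go first and leave no trace. EDTA would be your lysis or gel run, and lipopolysaccharide and S-layers your vulnerable material. A strain with an anchored ligand could stay bright, like the granule markers, while you crossed true binders off the list.

I can only suspect this for your protein. However, an S-layer homology domain can label untreated Escherichia coli, which lacks its usual ligand, and fail in EDTA, probably because a surface ligand is lost.

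You need no crosslinker, since you can examine whole cells. Halve every culture, Pseudomonas included. Stain one half in 50 mM Tris-HCl, pH 7.4, and the other with 10 mM EDTA added, starting at 0.16 µM probe for an hour. Wash twice and score intact cells. Take surface recognition from the untreated half, and call no isolate negative unless both halves are dark.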